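A geneticist would naturally assume that a spider kept for years in 95% ethanol at room temperature contains no useful RNA. Such specimens can nevertheless yield thousands of gene sequences. Dehydration probably slows decay, and sequences can be assembled from overlapping scraps. More generally, a measurement may require far less than an intact sample.

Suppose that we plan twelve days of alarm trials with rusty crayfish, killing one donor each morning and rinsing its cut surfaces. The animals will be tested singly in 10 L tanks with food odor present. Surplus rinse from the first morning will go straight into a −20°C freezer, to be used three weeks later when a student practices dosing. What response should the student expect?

Again, stored material is being offered to a detector that may need little of it, and in such cases the surviving signal is easily underestimated. The freezer corresponds to the ethanol, and the crayfish's chemical senses to the sequencer. Expecting nothing could be wrong, and the same expectation is costing a donor every day.

The analogy cannot supply a shelf life. In northern crayfish, however, wound rinse can remain active after about a month at −20°C, even diluted to one donor per 10 L before dosing. The reason is unknown and laboratories report mixed results, so reduced movement in rusty crayfish is a possibility to test.

First compare fresh rinse, frozen rinse and water at the intended dose. If frozen rinse holds up, pool 100 mL from each of three donors and immediately freeze daily portions. Dilute each tenfold after thawing, give 20 mL per tank, and keep running water controls. Three donors then replace twelve, and every day receives the same mixture.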